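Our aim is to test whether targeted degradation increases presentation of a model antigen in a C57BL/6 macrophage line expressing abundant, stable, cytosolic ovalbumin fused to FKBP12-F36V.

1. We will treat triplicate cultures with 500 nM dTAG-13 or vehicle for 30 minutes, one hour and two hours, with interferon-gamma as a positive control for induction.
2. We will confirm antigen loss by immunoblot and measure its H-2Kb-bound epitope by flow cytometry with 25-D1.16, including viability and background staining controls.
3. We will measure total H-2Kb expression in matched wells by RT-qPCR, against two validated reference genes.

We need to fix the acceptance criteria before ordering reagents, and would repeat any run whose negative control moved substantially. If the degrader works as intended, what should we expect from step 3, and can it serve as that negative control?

Step 3 measures H-2Kb messenger RNA, while the degrader acts on a protein that has already been made. If dTAG-13 works, it sends the ovalbumin pool to the proteasome, more SIINFEKL reaches the endoplasmic reticulum, and 25-D1.16 staining should rise. Extra peptide can also stabilize class I molecules and help them reach the surface, so I would hesitate to require that total surface H-2Kb stay constant. But that happens after translation and gives me no reason to expect more transcript.

I then wonder whether the compound could reach transcription by another route. Its cereblon-binding half is related to thalidomide, and such compounds can remove transcription factors and alter cytokine output. However, mouse cereblon supports that kind of degradation poorly, while still working with bifunctional degraders, so the risk looks small in a C57BL/6 line. The other half is designed to prefer the F36V pocket over native FKBP12, and it does not inhibit calcineurin or mTOR as FK506 and rapamycin do. Any solvent effect is shared with the vehicle wells.

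Could the sudden disposal of an abundant protein provoke a stress or interferon response? I can't exclude it entirely, but that response would have to develop and then shift a plentiful, fairly stable transcript within two hours, which seems unlikely. Toxicity should show in the viability control, and two validated reference genes make a normalization artifact unlikely too.

Interferon-gamma does act on class I transcription, so its wells belong outside the negative control criterion. Its effect may still be small at these early times, and I would not read a flat result at 30 minutes as a failure.

I therefore expect, with good confidence, that H-2Kb RNA will be essentially unchanged by dTAG-13 while antigen falls and epitope staining rises. Step 3 can serve as the negative control, showing that increased presentation is not explained by induction of the H-2Kb gene. I would go ahead as outlined, defining substantial movement against time-matched vehicle, with a limit outside ordinary qPCR scatter, such as twofold in either direction. A run that exceeds it is reasonable to repeat.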